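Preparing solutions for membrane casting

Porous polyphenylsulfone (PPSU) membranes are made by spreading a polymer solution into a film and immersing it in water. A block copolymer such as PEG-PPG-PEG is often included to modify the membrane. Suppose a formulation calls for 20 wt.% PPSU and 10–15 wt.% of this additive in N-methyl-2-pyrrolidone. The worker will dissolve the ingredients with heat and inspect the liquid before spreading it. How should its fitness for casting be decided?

A quick inspection would condemn a usable batch as insoluble. After hot preparation, the liquid is opalescent near 10 wt.% additive and very turbid at higher loadings. More heat does not help, because the mixture demixes on heating and remains two-phase from room temperature to about 200 °C. Chilling it and bringing it back to room temperature makes it clear.

The order of operations is therefore essential. Dissolution and warm degassing come first. The cooled flask is then sealed and held at about −16 °C, with overnight a reasonable first attempt and longer worth trying if haze persists. It returns to 20–25 °C unheated, with the seal keeping condensation out. Since the resulting clarity may be temporary, casting follows promptly, without warming to reduce viscosity or remove bubbles.

This behaviour is established for Ultrason P3010 with Pluronic F127, and should be checked for other grades, concentrations or milder chilling. A cloudy batch of this kind should always be chilled and inspected again before it is discarded.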